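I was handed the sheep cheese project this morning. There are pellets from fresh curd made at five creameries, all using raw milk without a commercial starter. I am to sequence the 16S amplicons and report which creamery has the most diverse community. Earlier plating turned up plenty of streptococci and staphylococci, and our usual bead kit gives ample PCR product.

Those cocci catch my eye. In milk, beating alone shortchanges both genera and lowers Shannon diversity, even when it is fierce and product is plentiful. I'll therefore precede it with half an hour of lysozyme plus mutanolysin, then half an hour of proteinase K.

I can't assume maximum speed is most faithful. A whole-cell standard with these cocci, Gram-negatives and Corynebacterium will get gentle and hard runs, and closeness to its stated composition will decide.

The milk evidence is mixed, and curd may differ, so I'll also profile replicate curds with and without enzymes.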